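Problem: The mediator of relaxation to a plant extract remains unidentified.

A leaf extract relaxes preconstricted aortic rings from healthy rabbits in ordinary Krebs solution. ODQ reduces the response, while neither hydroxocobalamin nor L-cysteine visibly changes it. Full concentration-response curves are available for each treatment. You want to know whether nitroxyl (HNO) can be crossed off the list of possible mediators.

**Possible cause:** Check whether your Krebs contains a metal chelator. Without one, 3 mM cysteine can leave the response to a known HNO donor essentially intact in healthy rat mesenteric arteries, even when added just minutes before. Including EDTA recovers the inhibition. Copper-dependent conversion of HNO to nitric oxide (NO) is the suspected but unconfirmed explanation. The evidence is limited to one donor in that tissue, so use step 3 to check rabbit aorta.

Your other treatments do not settle the matter. ODQ reduces responses to both NO and HNO, and resistance to hydroxocobalamin does not show that cysteine is effective.

**Remedy:**

1. Record any null result obtained without a chelator or positive control as inconclusive, and list the buffer ingredients.
2. Prepare Krebs with about 26 µM EDTA and use it at every stage. This is the key change.
3. Run full curves to the extract and the HNO donor Angeli's salt side by side, each with and without 3 mM cysteine applied five minutes ahead. Inhibition of Angeli's salt confirms that the EDTA suffices.
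4. Include this control in every animal group. Cysteine can succeed in diabetic arteries and fail in healthy ones in identical buffer.
5. Check for NO with 100 µM hydroxocobalamin applied 15 minutes ahead. The NO donor DEA/NO should shift roughly four- to eightfold.
6. Subtract pEC50 with scavenger from control pEC50 to obtain ΔpEC50. The fold shift is 10^ΔpEC50. Report ΔpEC50 and the change in maximal relaxation with confidence intervals. Score either rightward displacement or a lower plateau as inhibition.

**Reading the outcome:** If cysteine inhibits neither agent, the assay has failed. If it inhibits only Angeli's salt, extracellular HNO is unlikely to explain the extract's action. If it inhibits both, HNO gains support but is not established, because cysteine can also suppress relaxation to sulfide donors such as Na2S and GYY4137.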